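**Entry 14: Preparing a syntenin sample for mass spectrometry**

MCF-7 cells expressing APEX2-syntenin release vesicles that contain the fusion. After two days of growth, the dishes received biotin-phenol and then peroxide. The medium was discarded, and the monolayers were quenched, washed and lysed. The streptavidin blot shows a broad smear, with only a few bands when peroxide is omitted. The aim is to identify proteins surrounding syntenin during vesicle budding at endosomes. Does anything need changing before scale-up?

**Action:** Keep labelling on the dish. A change is needed when you want to label vesicles already secreted into the medium, which can remain blank while the cells label strongly. Such vesicles should be concentrated, pelleted and labelled separately while intact. Here the medium was thrown away and the sample is the monolayer, where the peroxide-dependent smear shows that the reaction worked. Scale up under the same conditions, lyse in RIPA buffer with quenchers, and enrich on streptavidin beads, processing the control without peroxide alongside.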